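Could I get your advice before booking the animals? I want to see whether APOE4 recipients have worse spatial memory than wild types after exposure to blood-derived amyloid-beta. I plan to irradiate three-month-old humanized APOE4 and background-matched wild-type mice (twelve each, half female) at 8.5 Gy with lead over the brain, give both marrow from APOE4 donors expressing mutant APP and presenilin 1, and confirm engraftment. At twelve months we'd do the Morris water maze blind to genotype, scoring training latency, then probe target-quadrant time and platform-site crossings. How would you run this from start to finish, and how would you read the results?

I first wonder whether slower swimming could masquerade as poor learning. A 10% speed deficit would stretch a 30-second swim to roughly 33 seconds and slightly reduce crossings, but would hardly change the fraction of probe time spent in the target quadrant. With both groups irradiated alike and given nine months to recover, I don't expect a motor difference large enough to distort all three measures, and the tracking will show it directly.

I also consider that APOE4 recipients might perform worse even without amyloid. That could account for much of a difference, although it leaves your stated comparison valid. To claim that amyloid caused the gap, I would add both recipient genotypes given APOE4 marrow lacking the mutant transgenes, and decide that before booking.

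To run it, I would irradiate with consistent shielding that also covers the eyes, inject roughly five million marrow cells intravenously within a day, and use sex-matched, histocompatible donors. I would provide soft food, clean housing and close weight monitoring for three weeks. At about eight weeks I would quantify chimerism, since shielded skull marrow survives, and confirm plasma human Aβ, repeating both near testing. At twelve months I would run visible-platform trials, then five days of four 60-second hidden-platform trials with varied starts, fixed room cues and water near 22 °C. A 60-second probe without the platform would follow 24 hours later. I would record speed, path length and wall-hugging throughout, then collect perfused brains for Aβ measurement.

I would go ahead, expecting APOE4 recipients to do somewhat worse. Longer latencies and paths, target-quadrant time nearer the 25% chance level and fewer crossings, with normal visible-platform performance, would mean poorer spatial learning and memory than wild types after the same transplant. Longer latency alone, with normal paths and probe preference, would not.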